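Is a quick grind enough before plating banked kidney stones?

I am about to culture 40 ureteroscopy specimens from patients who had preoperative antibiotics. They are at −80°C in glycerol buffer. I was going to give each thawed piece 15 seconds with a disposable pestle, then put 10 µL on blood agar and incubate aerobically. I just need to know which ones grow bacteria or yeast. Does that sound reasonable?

Use a bead beater instead. Add the thawed piece to a metal-bead tube containing 1 mL of sterile 30% glycerol in phosphate-buffered saline, run one 15-second cycle, and plate alongside a buffer blank. Your pestle step would miss about a quarter of the stones that turn positive this way, across both bacteria and yeast, whereas the reverse is rare. Some misses presumably reflect counts hovering around one colony per plate, but even stones giving hundreds of colonies after beating can show none after grinding. Beat all 40 before calling any negative.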